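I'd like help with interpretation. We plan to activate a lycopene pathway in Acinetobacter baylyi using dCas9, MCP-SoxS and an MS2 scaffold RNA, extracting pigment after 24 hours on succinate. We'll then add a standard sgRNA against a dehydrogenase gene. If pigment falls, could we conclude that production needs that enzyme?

You would be adding a component that needs the same partner as your readout. Such additions can lower a signal simply by displacement. Extra detector antibody can weaken a rapid test line, probably by covering sites needed for capture. Here the sgRNA could take dCas9 from the activator, making an irrelevant enzyme look necessary.

So no, not yet. In E. coli, even targetless plain sgRNA can largely suppress activation, apparently by winning dCas9. Reports conflict, and for your organism it's only a suspicion.

Put the activator's MS2 scaffold on both guides. Downstream of a promoter, it represses in E. coli despite recruiting SoxS, but confirm your knockdown. Include a targetless second guide, and implicate the enzyme only if that control preserves pigment while the targeting guide lowers it.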